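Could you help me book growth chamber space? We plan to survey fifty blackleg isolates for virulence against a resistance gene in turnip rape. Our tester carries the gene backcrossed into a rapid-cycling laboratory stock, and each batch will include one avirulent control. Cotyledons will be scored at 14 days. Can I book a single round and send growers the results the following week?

Your schedule depends on whether a stock chosen for convenience represents the crop. Laboratory favourites can differ from their relatives in ways that nobody intended. One easily manipulated strain of group B Streptococcus lacks a DNA-methylating system common in its lineage, and so gives a misleadingly low picture of one gene's expression.

Your tester was chosen for speed. If it also expresses resistance poorly, you will overcount virulent isolates and warn growers off a useful gene.

That is only a suspicion in turnip rape. In canola, however, a Westar-derived background can weaken LepR1 until avirulent isolates look virulent. It affects some isolates and spares others, so your single control could miss it.

Book a pilot with several known avirulent isolates and a virulent one, comparing your tester with the same gene in an unrelated background and with both susceptible parents. Score about 32 lesions on eight seedlings at 10 and 14 days. Unless the tester clearly restricts all the avirulent isolates, reserve a further round to retest high scorers in a strongly resisting background before writing to growers.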